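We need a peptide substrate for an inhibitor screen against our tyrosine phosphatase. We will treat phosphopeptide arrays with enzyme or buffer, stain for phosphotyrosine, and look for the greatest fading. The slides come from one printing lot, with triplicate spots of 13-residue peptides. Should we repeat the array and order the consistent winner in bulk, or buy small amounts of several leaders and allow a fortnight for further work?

Printing variation is the usual concern, but triplicates from one lot should keep it manageable. I would look instead at your reference, which lacks the entire reagent when you care about just one of its abilities. Whatever else the reagent does gets attributed to that ability, however often you repeat the experiment. In fly neurons, even a gene-silencing RNA with no target can activate the energy sensor AMPK, possibly by engaging the silencing machinery, and a second RNA just reproduces the artifact.

Your enzyme might likewise dim a spot without catalysis, by sitting where the antibody should bind. An inactive mutant can even yield more hits than active enzyme, for unresolved reasons. You could buy a large batch of something that never turns over.

Take the second route, because fading does not establish dephosphorylation. Run a catalytic mutant at equal concentration, and investigate shared hits, which could be trapped substrates. Probe treated slides with an antibody against the enzyme. Then incubate soluble leaders, a random non-hit and a known substrate with the phosphatase, stop samples at several times with 1% trifluoroacetic acid, and quantify both peptide forms by HPLC. Order the one that forms product fastest.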